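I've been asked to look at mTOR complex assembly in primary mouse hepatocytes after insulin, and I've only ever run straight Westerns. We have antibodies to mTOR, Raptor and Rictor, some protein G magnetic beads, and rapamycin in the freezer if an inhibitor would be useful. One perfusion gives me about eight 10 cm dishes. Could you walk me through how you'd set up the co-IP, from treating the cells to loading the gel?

Pull down mTOR and blot for both partners, using CHAPS because Triton disrupts the complexes.

1. After attachment, serum starve overnight without insulin.
2. Treat duplicate dishes with vehicle, insulin (100 nM, 15 minutes), rapamycin (100 nM, one hour), or rapamycin then insulin.
3. Lyse cold in 0.3% CHAPS, 40 mM HEPES pH 7.5, 120 mM NaCl and protease/phosphatase inhibitors. Spin, avoid the fat, and save 5% as input.
4. Rotate 1 mg with 2 µg antibody for three hours at 4°C, including an IgG control. Add 25 µl beads for another hour.
5. Wash three times in lysis buffer, heat in sample buffer, and load a 6% gel.

Normalize to recovered mTOR across three mice. Check input phospho-Akt and phospho-S6K, since insulin can signal without changing assembly. Even brief rapamycin may lower Rictor recovery alongside Raptor with phospho-Akt intact, since IPs only capture complexes that survive lysis, so compare each with its no-rapamycin control.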